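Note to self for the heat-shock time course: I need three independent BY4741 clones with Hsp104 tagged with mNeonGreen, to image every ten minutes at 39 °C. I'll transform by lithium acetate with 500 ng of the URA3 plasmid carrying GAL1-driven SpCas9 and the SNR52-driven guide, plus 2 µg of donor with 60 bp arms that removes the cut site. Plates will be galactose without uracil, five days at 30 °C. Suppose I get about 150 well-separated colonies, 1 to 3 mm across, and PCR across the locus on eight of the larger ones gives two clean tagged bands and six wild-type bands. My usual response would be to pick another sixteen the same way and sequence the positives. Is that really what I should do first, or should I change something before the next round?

I have two candidates and need only one more, with about 140 colonies untested. So what matters is whether another sixteen are likely to supply it.

Six wild-type bands could mean weak cutting, or escape through a damaged guide or Cas9. That would be worth fixing if I needed many edits, but two clean tagged bands indicate that the donor integrates at a usable frequency. Retransforming would cost at least another five days to improve a yield that already looks sufficient.

Am I biasing things by picking large colonies? Cells that escape cutting might get a head start on galactose, so the smaller colonies could be richer in edits. But my two in eight came from the large ones, so that estimate already includes any such bias. Small colonies could also be petites or otherwise impaired, which I would not want in a heat-shock experiment. I have no strong reason to switch.

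At one in four, sixteen more should give about four positives, with a 99% chance of at least one. Eight colonies make that a rough estimate, but even an assumed true rate of one in ten gives about 81%, and a miss costs only another round of PCR.

Could the positives be siblings? With plating straight after transformation, well-separated colonies should represent separate events. They could be mixed, though, because Cas9 is induced on the plate and editing may occur after the first divisions. The clean bands argue against much mixing, and purification is cheap.

I'm confident the usual course is right. I'll pick another sixteen the same way, streak the positives to single colonies, and sequence the tag and both junctions, keeping one verified clone from each of three original colonies.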